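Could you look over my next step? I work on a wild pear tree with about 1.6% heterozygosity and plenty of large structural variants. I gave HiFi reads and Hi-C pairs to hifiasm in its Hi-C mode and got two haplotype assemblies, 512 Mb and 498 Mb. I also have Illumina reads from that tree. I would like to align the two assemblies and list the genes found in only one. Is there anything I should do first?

You can go ahead with the usual quality checks and a direct comparison. Structurally different haplotypes do lose sequence when FALCON-Phase places haplotigs on primary contigs, because its default keeps only the aligned span and drops unmatched ends. That calls for editing placement to retain whole haplotigs. However, hifiasm phased your tree directly in the assembly graph. Your sequence never passed through that placement and mincing step, so there is nothing to edit.

Run Merqury with the Illumina reads on both assemblies together. Look for missing read k-mers at half the homozygous depth, which would indicate unassembled heterozygous sequence. Check duplicated k-mers and BUSCO genes within each haplotype as well.

If those look sound, align the two assemblies, call structural differences and annotate both in the same way. For each gene that appears in only one, search the whole of the other assembly, then confirm the absence with read depth and long reads spanning the breakpoints. A contig break can imitate a deletion in any assembly.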